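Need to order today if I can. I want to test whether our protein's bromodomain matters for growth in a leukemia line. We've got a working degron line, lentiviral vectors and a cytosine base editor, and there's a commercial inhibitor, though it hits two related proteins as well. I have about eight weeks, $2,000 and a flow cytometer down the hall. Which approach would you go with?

I'd use the degron line for a rescue experiment, read out by competitive growth on the cytometer. It is specific to your protein and fits your time and budget.

Make four constructs in a fluorescent lentiviral vector with a modest promoter, all lacking the degron:

- Wild type sets the ceiling for rescue.
- A pocket mutant, with the conserved asparagine changed to alanine or phenylalanine, tests acetyl-lysine binding.
- A clean bromodomain deletion tests the whole domain and guards against a misleading point mutant.
- Empty vector sets the floor.

Today, order the cDNA if you need it, primers or gene fragments, assembly mix, more degrader and a little inhibitor. With plasmid sequencing, that should come to roughly $1,000 to $1,500.

Allow two weeks for cloning, and use that time to confirm that degradation slows growth, since everything depends on that window. In weeks three and four, make virus and transduce to about 20 to 30% positive, using spinfection at around 800 g for 60 to 90 minutes with 4 to 8 µg/mL polybrene. Leave the cells unselected, split them into degrader and vehicle, and measure the fluorescent fraction every three or four days for two weeks, refreshing the drug at each split. Run three independent transductions, and pick a color your degron tag doesn't use.

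Rescuing constructs will enrich under degrader. If wild type does and both mutants don't, the domain matters, provided the mutants are soluble, nuclear and near endogenous levels. If only the point mutant fails, suspect misfolding or interference.

Base editing is the better choice if the cDNA is too large to package or wild type won't rescue, though suitable guides and bystander edits limit it. Use several guides across the domain, with neutral and stop-codon controls. Keep the inhibitor as supporting evidence, because any growth effect could come from the two relatives.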